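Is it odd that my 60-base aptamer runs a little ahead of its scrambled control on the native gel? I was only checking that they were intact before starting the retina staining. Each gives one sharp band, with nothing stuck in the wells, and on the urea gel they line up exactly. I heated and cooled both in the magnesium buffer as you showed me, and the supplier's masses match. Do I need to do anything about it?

No, that's normal, and you don't need to do anything about it. A native gel separates by shape as well as length, and a folded aptamer is often more compact than its scramble, so it runs a little ahead. Their lining up on the urea gel, together with the matching masses, tells you that both are intact and the same length. Single sharp bands and clear wells give you no reason to suspect aggregation.

Go ahead with the retina staining. Fold both just as you did for the gel, use them at the same concentration, and keep the magnesium in the staining and wash buffers so that the fold holds.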